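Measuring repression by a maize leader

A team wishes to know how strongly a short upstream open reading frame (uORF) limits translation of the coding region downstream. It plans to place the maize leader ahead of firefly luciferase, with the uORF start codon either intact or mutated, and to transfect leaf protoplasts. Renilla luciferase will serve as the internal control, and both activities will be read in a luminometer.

Whether a uORF measurement needs special handling depends on how the signal is collected. In maize Ribo-seq, a 27–36 nt gel slice omits short footprints that can be enriched near start codons, probably making uORFs appear somewhat less occupied. Laboratories obtain differing amounts of these fragments, so profiling experiments should recover them and test their influence. Here the signal is light from a finished enzyme. No RNA fragments are selected by size, and the ordinary reporter comparison applies.

1. Build two constructs that differ only at the uORF start codon. Confirm that the mutation creates no new start codon, and avoid near-cognate replacements, which can still initiate translation.
2. Transfect equal amounts of each into portions of the same protoplast preparation, together with a fixed amount of the Renilla control. Include a mock transfection, and repeat with at least three independent preparations.
3. Incubate all samples for the same time, lyse them, and measure both activities within the linear range of the instrument.
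4. Subtract the mock background and divide firefly activity by Renilla activity. This corrects for differences in transfection and cell recovery.
5. For each preparation, divide the normalized activity of the mutant by that of the intact leader. The quotient is the fold repression, and a value above one means that the uORF reduces output.
6. Measure both reporter mRNAs by RT-qPCR in parallel samples, using DNase treatment and controls without reverse transcriptase to exclude plasmid DNA. A uORF can affect transcript stability, so divide normalized activity by the firefly-to-Renilla mRNA ratio and recalculate the repression to isolate the translational effect.
7. Summarize the fold changes on a logarithmic scale, with a confidence interval based on the independent preparations.

The team should carry out the assay as designed and report repression from the comparison of intact and mutated leaders.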